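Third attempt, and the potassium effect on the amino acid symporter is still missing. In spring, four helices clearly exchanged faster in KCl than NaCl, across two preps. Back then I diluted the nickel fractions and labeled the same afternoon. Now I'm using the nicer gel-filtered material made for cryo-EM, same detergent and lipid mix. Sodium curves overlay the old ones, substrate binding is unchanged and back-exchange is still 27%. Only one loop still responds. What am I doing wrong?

Possibly nothing. My best bet is imidazole in the spring samples, which gel filtration now removes. It can increase a transporter's exchange in potassium while barely affecting sodium, so equal carryover needn't cancel. That's unproven for your protein, but the loop may be the real potassium response.

Next is sodium carryover. Diluting 150 mM NaCl tenfold leaves 15 mM, potentially enough to keep the transporter sodium-bound. Check both stock recipes, then exchange an aliquot into KCl or choline chloride, avoiding NaOH and NaOD for pH adjustment.

Gel filtration may also have stripped a native lipid needed for the response. Aging, concentrating or freezing comes last.

First, label gel-filtered protein in both salts, with and without imidazole at spring's concentrations and matched pH. If the helices respond only with imidazole, don't attribute spring's result to potassium alone.

Otherwise, label fresh nickel and gel-filtered fractions from one prep, with matched imidazole and minimal sodium, alongside the exchanged stock. If that stock recovers, it was sodium. If only the nickel fraction responds, add back native lipid extract. If only the fresh samples respond, blame storage or concentration.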